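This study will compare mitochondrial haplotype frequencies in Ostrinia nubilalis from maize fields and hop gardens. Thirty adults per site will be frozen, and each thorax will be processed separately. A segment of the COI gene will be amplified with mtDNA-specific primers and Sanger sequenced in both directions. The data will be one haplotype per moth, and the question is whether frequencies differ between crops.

The usual first choice is a total DNA extraction, and it is correct here. Nuclear DNA becomes a problem when a preparation is enriched for direct sequencing. In that setting, this moth's 6,000 × g pellet is nuclear-rich, and the library should come from its supernatant, pelleted at 13,000 × g. Our primers already select the mitochondrial target, so fractionation would add nothing useful. We will extract total DNA from each thorax, amplify and sequence COI, and compare haplotype frequencies between crops, with sites as replicates.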